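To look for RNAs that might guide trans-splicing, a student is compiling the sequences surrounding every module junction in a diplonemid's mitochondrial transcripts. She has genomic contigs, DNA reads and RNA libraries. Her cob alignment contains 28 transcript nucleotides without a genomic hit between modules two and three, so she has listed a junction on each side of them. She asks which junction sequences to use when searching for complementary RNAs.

**What must she establish before searching?**

She must establish whether those two junctions exist. Diplonemid module ends can carry dense A-to-I and C-to-U editing, which stops ordinary alignments early. The 28 nucleotides may belong to the neighbours, leaving one true junction, possibly at neither listed position. Good coverage and an open frame cannot decide this.

**How does she locate the junction?**

She takes about 40 genomic bases following module two and preceding module three, oriented like the transcript. After replacing G with A and T with C in all sequences, she extends both matches without gaps. She then restores the letters and requires every difference to be genomic A opposite cDNA G, or genomic C opposite cDNA T. DNA reads should confirm the genomic bases. Very short extensions are weak evidence, and leftover Ts may be appended uridines.

**Which queries follow?**

If the extensions meet, she uses one query of mature, edited sequence centred there, retaining alternative positions where bases could come from either side. If neither fits, she searches all contigs and DNA reads with the same tolerance and treats both junctions as provisional.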